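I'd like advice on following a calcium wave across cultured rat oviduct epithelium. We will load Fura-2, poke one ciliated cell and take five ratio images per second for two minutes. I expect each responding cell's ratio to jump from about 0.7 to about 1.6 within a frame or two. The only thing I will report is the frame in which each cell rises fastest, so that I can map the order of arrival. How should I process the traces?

Use the plain 340/380 ratio and take each cell's largest frame-to-frame increase as its arrival time. Outline the cells, subtract background from each channel as usual, and form the ratio R. For every responding cell, calculate R(n) − R(n−1) and note the frame where this is greatest. Subtract the poked cell's frame number and multiply by 0.2 seconds to obtain the delay. Count cells that share a frame as tied.

Fura-2 ratios in these cultures can drift over a few minutes, even at rest, when the two signals fall at different rates. That matters to someone measuring peak height or recovery against a constant baseline, because the accumulated drift gets counted as response. You are reporting only the timing of a large, abrupt jump. Slow drift adds very little in a fifth of a second compared with a rise of around 0.9, whether it comes from the dye, the background or resting calcium itself. Go ahead and build your arrival map from the ratios without any drift correction.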